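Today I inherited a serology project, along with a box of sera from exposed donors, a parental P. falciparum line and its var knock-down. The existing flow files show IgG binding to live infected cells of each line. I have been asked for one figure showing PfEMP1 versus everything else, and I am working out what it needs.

I can't equate knock-down binding with "everything else", since about half may come from lingering PfEMP1. Without an SBP1 knockout, I'll shave the knock-down with 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibit, wash and stain beside mock-treated cells. Trypsin sounds indiscriminate, but that little reportedly leaves RIFINs alone, unlike 1 mg/mL. After background subtraction, treated knock-down divided by mock parent gives my "everything else", and one minus that gives PfEMP1. The evidence is slim, so I'll check that my PfEMP1 is trypsin-sensitive and blot for RIFIN survival.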